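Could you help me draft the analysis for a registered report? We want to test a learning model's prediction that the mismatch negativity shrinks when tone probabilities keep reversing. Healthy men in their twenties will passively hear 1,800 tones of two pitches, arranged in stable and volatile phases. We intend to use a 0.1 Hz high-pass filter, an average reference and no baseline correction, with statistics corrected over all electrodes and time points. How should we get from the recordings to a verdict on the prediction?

Recordings like yours can show an unmistakable mismatch negativity while failing to reveal that it is larger in stable than in volatile phases. With your preprocessing, this sometimes happens under the conventional rule, which accepts deviants only after five or more identical tones and uses each run's sixth tone as the standard. You could end up doubting the model because of how you chose trials.

That rule leaves only around 120 deviants from 1,800 tones, before division by phase. Noise from scarce trials and leftover slow drift is the probable explanation for the misses. A two-repetition minimum with matched standards detects the difference without any change in preprocessing, so I would register these steps.

1. For every tone in the stimulus log, record its phase and the length of the run of identical tones immediately before it.
2. Discard tones for which that length is below two.
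3. Label the rest as deviants if the pitch changes and as candidate standards if it repeats.
4. At each preceding run length, subsample the candidates to equal the number of deviants. Each deviant following three identical tones, for instance, gets one standard that also follows three. The benefit is established only with this matching included.
5. Preprocess as you intended, and calculate each man's deviant-minus-standard wave for each phase.
6. Test the stable-minus-volatile difference between those waves with your planned correction. The model predicts a larger mismatch response in stable phases, which you should expect near 200 ms.

Tell the reviewers that admitting short runs makes the definition of a deviant less specific, and that you accept this cost to detect the effect of context. Commit to the minimum and the matching in your first submission, and judge the prediction by the test in step 6.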